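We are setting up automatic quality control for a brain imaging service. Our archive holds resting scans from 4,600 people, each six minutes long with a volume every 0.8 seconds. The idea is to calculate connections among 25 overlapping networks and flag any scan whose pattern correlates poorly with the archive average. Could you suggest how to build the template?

Build it from stochastic PROFUMO at 100–150 modes. At 25, even good scans can disagree badly, probably because distinct signals get squeezed into shared time courses and produce false connections. Larger fits add overlapping subcomponents alongside the broad networks, so even brief scans give sparser, much more similar matrices.

Confirm that the extra modes survive in group and individual maps. Classic PROFUMO may discard all but roughly 40, and switching versions guarantees nothing. Then average atanh-transformed partial correlations, using Tikhonov regularisation of 0.01. Extract time courses without the group prior, which could disguise bad scans, and validate your flags by inspection.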